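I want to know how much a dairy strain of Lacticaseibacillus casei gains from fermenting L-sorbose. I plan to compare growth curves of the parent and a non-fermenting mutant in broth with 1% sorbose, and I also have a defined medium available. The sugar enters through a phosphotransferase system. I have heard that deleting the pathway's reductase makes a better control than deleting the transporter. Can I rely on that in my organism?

It is a reasonable bet, though your strain will have to confirm it. In E. coli PBIO729, cells without the transporter genes sorAM still grow on 1% sorbose, so using them as the control makes the pathway look unimportant. Deleting the reductase gene sorE stops that growth, but also makes sorbose inhibitory. A lactic acid bacterium need not behave the same way in either respect.

Grow your parent and candidate mutant in defined medium with 1% sorbose, with glucose and with no sugar, allowing about 72 hours. In broth, divide the area under each strain's curve with sorbose by the area without it. A value clearly above one suggests continued feeding, while one clearly below shows inhibition.

A transporter mutant that shows no use is perfectly good. If it still feeds, delete the reductase in frame, repeat the tests and complement the deletion. Should sorbose inhibit that mutant, see whether a lower concentration spares it while still helping the parent. Use that concentration if you find one, and otherwise report the gap as lost nutrition and sensitivity together.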